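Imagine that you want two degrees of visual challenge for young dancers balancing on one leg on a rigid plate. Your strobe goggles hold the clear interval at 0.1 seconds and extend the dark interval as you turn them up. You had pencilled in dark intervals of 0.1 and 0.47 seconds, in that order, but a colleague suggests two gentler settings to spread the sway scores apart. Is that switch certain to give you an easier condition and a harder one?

No, it isn't. Gentler settings are a reasonable thing to try, but they are not a proven fix.

Your colleague is right to question the original pair. With that timing, stance and order, the higher setting can yield no extra sway, leaving you with two names for equally difficult conditions. We don't know the cause. Rapid flicker might be unsettling, further darkness might cost little information, or practice might help on the second attempt. Nor can we assume that gentler settings behave the same way, so you have to measure.

For each candidate, divide dark time by cycle time to get occlusion, and take the reciprocal of cycle time in seconds to get frequency. Report both, since they still change together. Then let some dancers try the pair in each order, where safe, alongside eyes-open and eyes-closed stands. Compare sway velocity and failures by category, adding familiarization if the opening setting is always worse.

Adopt the pair if the higher setting is reliably harder both ways round. If it isn't, fix the setting and grade overall difficulty with softer foam.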